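More HIV structural protein in the culture fluid looks, at a glance, like more particles. Yet a drug that keeps this protein off membranes can raise the reading while particle release collapses. Unassembled protein probably escapes in soluble form, and the antibody counts it too. You have to spin down the particles and measure them separately.

Materials chemists meet something similar when they read a shrinking infrared band as amides forming hydrogen bonds. Partly oxidise a triarylamine amide with light, and radicals shrink that band as well, probably by gathering neutral molecules around them. The calculated bonding comes out too high.

The mechanisms are unrelated, but each measurement answers to two things and gets reported as one. Try that thought on an enzyme assay.

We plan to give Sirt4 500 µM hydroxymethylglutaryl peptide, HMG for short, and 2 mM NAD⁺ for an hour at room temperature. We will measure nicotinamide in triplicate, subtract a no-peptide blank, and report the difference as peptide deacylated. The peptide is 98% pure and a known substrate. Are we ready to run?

Ask what else could move our reading. Nicotinamide is our total protein, or our shrinking band, and finished peptide is our particle, or our hydrogen bond. Nicotinamide leaves NAD⁺ before the acyl group leaves lysine, so it can appear without the job being finished.

With this peptide, that happens a lot. It stimulates Sirt4 to hydrolyse NAD⁺, and only around 40% of turnover yields deacylated product. We would claim roughly two and a half times too much. Being a known substrate is no protection, and the blank lacks the very peptide that causes the extra hydrolysis.

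That percentage rests on thin evidence, so we should measure our own. Stop aliquots at zero and sixty minutes with equal volumes of 0.5% trifluoroacetic acid, and quantify both peptide forms by LC-MS against standards. Include the acetyl version, which should give one product per nicotinamide. Then calculate HMG product divided by net nicotinamide, and multiply our later readings by that ratio.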